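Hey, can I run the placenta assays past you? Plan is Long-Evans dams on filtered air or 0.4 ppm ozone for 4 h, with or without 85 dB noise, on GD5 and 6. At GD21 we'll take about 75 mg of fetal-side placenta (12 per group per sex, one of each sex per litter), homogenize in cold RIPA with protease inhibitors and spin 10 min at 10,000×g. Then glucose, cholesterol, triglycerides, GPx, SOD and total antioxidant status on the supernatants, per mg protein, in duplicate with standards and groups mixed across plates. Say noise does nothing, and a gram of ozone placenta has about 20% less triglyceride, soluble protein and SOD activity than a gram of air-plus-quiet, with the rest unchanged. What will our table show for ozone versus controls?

Dividing by protein corrects for differences in tissue input and extraction only if the groups contain the same soluble protein per gram. Here ozone lowers that denominator to 0.8 of control, so every result is multiplied by 1.25. This is as large as the biological effects being sought, and neither standards nor mixing groups across plates will remove it.

Triglyceride and SOD fall in step with protein, giving 0.8/0.8, or 1.0. The analytes that are unchanged per gram give 1.0/0.8, or 1.25. RIPA could also alter enzyme activity or lipid recovery, but at a constant tissue-to-buffer ratio that should affect the groups similarly and leave these ratios largely intact.

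The table will therefore show no ozone effect on triglyceride or SOD, and apparent increases of about 25% in glucose, cholesterol, GPx and total antioxidant status, with or without noise. It would suggest nutrient accumulation and an antioxidant response while hiding the real losses. Each piece should be blotted consistently and weighed, the buffer volume recorded, and results reported per gram of wet tissue, with soluble protein as its own outcome. That will recover the three 20% decreases and leave the rest unchanged.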